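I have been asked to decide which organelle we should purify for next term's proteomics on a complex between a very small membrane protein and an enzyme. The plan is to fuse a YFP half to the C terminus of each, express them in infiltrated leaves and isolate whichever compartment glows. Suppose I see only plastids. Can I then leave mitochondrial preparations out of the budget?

I can't on that image alone. With such a small membrane protein, one fragment pairing can glow while omitting an entire organelle, and changing the tagged end can shift the signal too.

I need both pairings imaged beside organelle markers, with the small protein tagged at each end, and also alone with full-length YFP at each end. I'll report every pattern. If mitochondria appear in just one arrangement, they could be a native site and remain a candidate. Both preparations stay in the budget until I have those images.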